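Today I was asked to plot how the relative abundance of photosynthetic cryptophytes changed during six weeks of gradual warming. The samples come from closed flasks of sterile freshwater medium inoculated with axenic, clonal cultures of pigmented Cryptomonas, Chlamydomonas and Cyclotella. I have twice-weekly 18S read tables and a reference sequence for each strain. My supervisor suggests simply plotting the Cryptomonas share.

Would that name mean what I need it to? In natural water, cryptophytes without chloroplasts apparently hide under photosynthetic genus names even after CRY1 and Goniomonas are removed, and I would build the curve from cells scored for plastids. These flasks, however, received just one cryptophyte, a known pigmented clone, so there is no wild population to confuse with it.

I will follow the suggestion. I will match reads to the references, divide Cryptomonas reads by total reads per sample, and plot each flask over time as 18S relative abundance.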